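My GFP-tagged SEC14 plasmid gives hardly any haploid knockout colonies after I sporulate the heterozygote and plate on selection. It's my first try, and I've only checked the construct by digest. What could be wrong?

My first suspect is the construct, since SEC14 is essential and a digest won't reveal a frameshift, point mutation or disruptive tag. Sequence the whole plasmid and check the diploid for fluorescence. SEC14 has an intron near its start, so check the fusion's frame after splicing.

Poor sporulation or incorrect selection comes next. Look for tetrads after five to seven days at 25 °C, and plate with and without selection for the knockout. Few colonies on both points to sporulation or the medium.

Next time, run untagged SEC14 and empty vector alongside. Plating can miss real rescue in some setups, so if the fusion still looks negative, check by dissecting tetrads, which also shows spore viability and plasmid inheritance. Knockout spores that depend on the plasmid mean rescue, even if their colonies are small. If only untagged rescues well in tetrads, move GFP to the other end or add a flexible linker, using the native promoter on a CEN plasmid.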